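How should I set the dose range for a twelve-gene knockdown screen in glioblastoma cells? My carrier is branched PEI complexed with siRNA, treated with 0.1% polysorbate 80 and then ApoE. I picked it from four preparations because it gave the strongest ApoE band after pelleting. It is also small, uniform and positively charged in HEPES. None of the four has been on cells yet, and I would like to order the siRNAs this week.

Settle the carrier before the dose, or all twelve genes could come back as false negatives. Polysorbate 80 anchors ApoE on solid nanoparticles, but it can reduce polyplex uptake to that of free siRNA. Size and charge still look normal, and more ApoE binds, so your selection rule favours the preparation likely to fail.

Remake it without surfactant. Add PEI to siRNA at N/P 7 in 10 mM HEPES, pH 7.2, and wait 30 minutes. Add ApoE to a starting concentration of 12.5 µg/mL and leave it for an hour at room temperature.

Compare this with your current preparation, volume-matched uncoated polyplexes and free siRNA. Use 50 pmol labelled siRNA per well of a 24-well plate for 24 hours without serum, then quench surface fluorescence with trypan blue before flow cytometry.

Next, confirm silencing with a validated siRNA. ApoE adds little to PEI uptake, and knockdown may remain negligible. A hydrophobic polymer should gain more, although few have been examined. Build your dose range around whichever carrier actually silences.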